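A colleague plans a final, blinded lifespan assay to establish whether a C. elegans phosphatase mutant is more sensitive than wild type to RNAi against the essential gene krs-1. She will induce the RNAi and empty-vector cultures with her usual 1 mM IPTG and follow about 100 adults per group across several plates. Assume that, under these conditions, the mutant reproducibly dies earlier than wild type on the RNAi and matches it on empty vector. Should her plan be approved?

The genotypes already separate at 1 mM, and that settles the choice of dose. Full induction of RNAi against an essential gene deserves suspicion when it sharply shortens life in both strains and leaves their curves on top of each other. That happens to gcn-2 mutants and wild type on rrt-1 RNAi, where lowering the IPTG to 0.25 mM reveals a deficit of about 10% in the mutant. Had her curves coincided, I would ask for both doses before accepting that the phosphatase plays no part.

The danger in such cases is a false negative, however, and she has a repeatable positive. The matching survival on identically induced empty vector also shows that the mutant is not simply short-lived. Weaker induction could conceivably change the size of the gap, but she is asking whether the mutant is more sensitive, and she does not need the widest possible gap to answer that.

Her controls and group sizes are appropriate. I approve the plan, and she should run the four groups together at 1 mM.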